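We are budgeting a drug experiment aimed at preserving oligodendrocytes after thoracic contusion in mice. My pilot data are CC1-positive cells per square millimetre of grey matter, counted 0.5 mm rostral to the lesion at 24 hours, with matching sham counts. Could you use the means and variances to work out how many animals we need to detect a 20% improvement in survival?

Ordinarily you would put those counts straight into a power calculation, but they may include neurons, which can become CC1-positive in freshly contused grey matter. That could conceal oligodendrocyte loss, and shams would not expose it. The extent is unknown, so first stain spare pilot sections for CC1, SOX10 and NeuN. Measure the neuronal overlap, then recount only cells with both CC1 and nuclear SOX10, since injured neurons may lose NeuN. Calculate your sample size from the corrected per-animal densities, and keep that definition for the drug experiment.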